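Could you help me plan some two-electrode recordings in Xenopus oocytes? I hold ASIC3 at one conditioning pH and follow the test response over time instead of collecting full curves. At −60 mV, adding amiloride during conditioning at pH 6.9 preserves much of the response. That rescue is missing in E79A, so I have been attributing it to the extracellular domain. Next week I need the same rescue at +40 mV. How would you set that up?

Expect to lose much of that rescue. Depolarization weakens amiloride's pore block and nearly removes its shift of steady-state desensitization. Before committing, collect control and drug curves at both potentials, stepping by 0.05–0.1 pH units near the control midpoint, and compare the midpoint shifts. Choose your conditioning pH from the +40 mV curves.

Check block and decay individually at each potential, since the drug can still slow decay after the rescue has gone. Also run E79A without amiloride. Its gating is already abnormal, so the missing rescue need not mean missing binding.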